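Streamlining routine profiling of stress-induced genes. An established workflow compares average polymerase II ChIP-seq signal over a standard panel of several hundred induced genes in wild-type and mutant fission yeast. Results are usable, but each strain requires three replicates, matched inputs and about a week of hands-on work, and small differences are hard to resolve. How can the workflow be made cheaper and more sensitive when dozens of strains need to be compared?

The biggest saving is likely to come from barcoding each strain's chromatin before immunoprecipitation and pooling, as in RELACS or Mint-ChIP. A dozen or more strains then share one IP and one sequenced input pool, which cuts handling and removes variation between IPs. These methods need adapting to yeast, so pilot with wild type and a known mutant. Include wild type in every pool and normalise each barcode to its input.

Keep three independent cultures, but aim for about three to five million reads each. Standardise culture density and stress timing closely, since a few minutes can outweigh a mild phenotype. An early, submaximal induction point often separates strains best.

Sensitivity can also improve at no cost. Use existing wild-type data to trim the panel to strongly and reproducibly induced genes, then compare per-gene log ratios with batch in the model, because raw averages are dominated by the strongest genes. Keep cultures as the unit of replication. If global changes are plausible, add a fixed proportion of budding yeast chromatin.

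If barcoding is too much development, run conventional ChIP in plates with magnetic beads and one input per strain. If transcript levels would answer the question, screen by multiplexed 3′ RNA-seq or RT-qPCR of six to ten genes and reserve ChIP for hits, remembering that altered RNA decay can mask transcription defects.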